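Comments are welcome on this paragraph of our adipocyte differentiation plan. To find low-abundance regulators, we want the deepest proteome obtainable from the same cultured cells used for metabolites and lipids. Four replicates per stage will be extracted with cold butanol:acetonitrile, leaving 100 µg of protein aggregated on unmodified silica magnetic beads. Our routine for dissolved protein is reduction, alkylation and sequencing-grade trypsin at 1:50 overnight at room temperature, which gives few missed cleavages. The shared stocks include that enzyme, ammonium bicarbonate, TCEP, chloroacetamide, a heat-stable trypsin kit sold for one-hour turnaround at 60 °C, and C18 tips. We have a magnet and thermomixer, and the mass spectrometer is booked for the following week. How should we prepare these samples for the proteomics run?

Your routine has proved itself on dissolved protein, so the question is what changes when trypsin meets a solvent-precipitated aggregate on silica.

Residual solvent could inhibit the enzyme, but draining the beads and adding buffer should leave too little to matter. Lipid increases greatly during differentiation and could bias the later stages, but butanol extraction is designed to remove it, and protein input is equal. Bare silica can bind basic peptides, although that would affect either enzyme and gives little reason to choose between them.

Access is harder to dismiss. Your preparation includes no detergent or chaotrope, and at room temperature trypsin must work inward from the surface of compact clumps. Whatever it fails to release leaves with the beads on the magnet. The recovered peptides could therefore show few missed cleavages while total yield is poor, and scarce regulators with only one or two detectable peptides would be the first to disappear.

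Would an overnight incubation compensate? It might, since overnight digestion on beads is common practice and often works well. However, extra time does little for sites that stay buried, whereas heat with shaking should loosen the aggregate and expose them. That gives the heat-stable kit a possible advantage beyond speed. Heat can also promote aggregation and chemical modification, but an hour is brief, and the enzyme will be cutting as sites open. I lean towards the hot digest for depth, though that is a judgement and the gain could be small.

I would disperse the beads thoroughly in the kit's buffer, reduce and alkylate with TCEP and chloroacetamide, and digest with heat-stable trypsin for one hour at 60 °C, shaking enough to keep them suspended. Then remove the beads, acidify, desalt within the capacity of the C18 tips, and freeze.

Before committing the series, digest spare mature adipocyte extracts both ways this week and compare peptide recovery from equal input. Unless the overnight routine clearly recovers more, write the 60 °C digest into the plan for every stage.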